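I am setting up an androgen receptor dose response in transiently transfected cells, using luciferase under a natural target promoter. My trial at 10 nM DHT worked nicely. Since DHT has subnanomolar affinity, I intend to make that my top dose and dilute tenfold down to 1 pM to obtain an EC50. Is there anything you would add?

Shift your doses upward, because most of that series could sit at baseline. A promoter can need far more hormone than binding affinity implies. In COS-7 cells, for example, PSA can be strongly induced at 10 nM and barely respond at 1 nM, where a tandem-element reporter works well.

Findings differ between labs, so pilot your construct beside a tandem-element reporter with vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. Fit a Hill curve with a free slope, and quote an EC50 only once you see a plateau.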